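An immunologist might reasonably expect B cells to keep switching antibody class as long as their stimuli are present. However, brief spells without serum reduce switching to IgE in mouse cultures, because serum also provides glucocorticoid hormones. Replacing the hormone restores the response.

A worm researcher might expect half rations merely to slow development. On heat-killed bacteria, larvae can arrest altogether, probably because heating leaves some nutrient barely sufficient. One case involves a signal and the other food, but both procedures remove more than the experimenter bargained for.

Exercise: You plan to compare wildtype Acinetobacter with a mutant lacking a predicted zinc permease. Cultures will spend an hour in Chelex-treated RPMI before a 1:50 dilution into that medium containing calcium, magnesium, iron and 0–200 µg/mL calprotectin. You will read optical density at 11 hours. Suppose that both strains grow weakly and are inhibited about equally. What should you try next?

Solution: When even the intact control struggles in a purified medium, ask what else the purification took. A need that goes unmet in both groups can conceal the difference between them.

Chelex strips out manganese, as serum withdrawal strips out hormone. Calprotectin then binds the little that is left, like the ration cut that tips larvae into arrest. Wildtype's zinc permease offers no protection against this, so the gene may falsely appear irrelevant. More calprotectin would only deepen the shared starvation, whereas returning to fully supplied medium would remove the zinc challenge.

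Repeat the whole dose series with manganese at 25 µM final, still adding no zinc. Beside it, run the original medium, 25 µM zinc alone and both metals. These checks matter because the outcome differs from one laboratory to another. Inspect the raw curves, then normalize to each strain in the same medium without calprotectin. If manganese starvation was hiding an uptake defect, wildtype should now pull ahead, and zinc should let the mutant catch up.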